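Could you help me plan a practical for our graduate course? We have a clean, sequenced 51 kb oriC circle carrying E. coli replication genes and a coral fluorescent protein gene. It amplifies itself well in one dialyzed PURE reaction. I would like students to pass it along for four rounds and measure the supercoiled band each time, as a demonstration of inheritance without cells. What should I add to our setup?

Put 8% (w/v) dextran 200,000 in every reaction and its outer buffer. You may not need droplet equipment, even though proteins are shared. The small circles that could overrun yours probably form by breakage and religation, and crowding can keep them scarce over a few transfers. Have students dilute each round by full-length supercoiled output divided by input. Evidence across constructs is thin, so rehearse all four rounds with and without dextran, looking for steady amplification and no accumulating lower bands, and sequence the endpoint.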